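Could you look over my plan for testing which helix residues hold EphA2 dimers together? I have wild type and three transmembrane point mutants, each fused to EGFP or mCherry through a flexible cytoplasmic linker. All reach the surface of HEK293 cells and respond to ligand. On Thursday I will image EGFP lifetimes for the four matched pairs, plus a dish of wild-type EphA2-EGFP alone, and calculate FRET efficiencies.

Add three dishes, so that each mutant is also imaged without mCherry, and do so every session. A distant substitution can shift EGFP's lifetime as much as FRET does, despite a flexible linker and normal receptor behavior. Against your wild-type dish, a longer baseline would hide association and a shorter one would exaggerate it. Nobody knows how often this happens, so first compare the four donor-only lifetimes at the membrane with identical settings. Then calculate E = 1 − τDA/τD, using each variant's own amplitude-weighted lifetimes with acceptor (τDA) and without it (τD).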